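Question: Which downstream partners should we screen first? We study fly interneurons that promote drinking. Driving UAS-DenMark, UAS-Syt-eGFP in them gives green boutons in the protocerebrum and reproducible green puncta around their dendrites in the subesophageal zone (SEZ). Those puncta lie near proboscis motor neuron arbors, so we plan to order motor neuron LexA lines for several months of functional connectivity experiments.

Best answer: Choosing partners by proximity assumes the puncta belong to your cells, but this reporter can give aberrant green SEZ staining, however specific the driver or reproducible the pattern. Before ordering, cross the reporter stock to Gal4-free flies and compare brains stained together and imaged identically. Shortlist SEZ partners only near puncta that lie along your cells' branches and clearly exceed that background. Until then, favor protocerebral candidates and leave motor neuron contact open. The artifact rests on slim evidence, so proceed as planned if the control SEZ is blank.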